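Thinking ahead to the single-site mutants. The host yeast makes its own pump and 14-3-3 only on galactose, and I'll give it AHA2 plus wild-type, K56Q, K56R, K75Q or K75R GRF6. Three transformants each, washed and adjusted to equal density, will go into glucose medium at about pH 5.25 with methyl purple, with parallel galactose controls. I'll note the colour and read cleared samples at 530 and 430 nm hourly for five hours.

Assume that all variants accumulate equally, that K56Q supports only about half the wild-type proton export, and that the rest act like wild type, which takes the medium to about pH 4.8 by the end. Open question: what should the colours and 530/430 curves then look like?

Wild type, K56R, K75Q and K75R should turn from grey-green to purple, with 530/430 rising together. K56Q should rise roughly half as fast, ending greyish near pH 5.0, depending on buffering.

Could fading mimic this? Yeast can reduce azo dyes such as the indicator's methyl red component, but both wavelengths mainly report that component's acid and base forms, so modest loss largely cancels in the ratio. Distorting the ranking would take extensive or mutant-specific bleaching, which is unlikely over five hours in one host at equal density.

The prediction therefore holds: four overlapping curves and a shallower K56Q curve on glucose, with all five strains behaving alike on galactose.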